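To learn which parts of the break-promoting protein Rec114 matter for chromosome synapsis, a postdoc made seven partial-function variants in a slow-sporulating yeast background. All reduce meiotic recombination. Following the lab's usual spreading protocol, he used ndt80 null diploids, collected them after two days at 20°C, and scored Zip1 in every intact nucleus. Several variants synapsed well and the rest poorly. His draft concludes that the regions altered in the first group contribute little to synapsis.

That conclusion needs data from cells that can leave prophase. When break formation is weak, a lengthy ndt80 block can turn scant synapsis into synapsis in most nuclei, apparently because breaks go on accumulating. The gain is large for some mutants and negligible for others. His two groups may therefore reflect the ability to use extra time. A shared harvest time does not remove that effect, and a blocked wild type has too little to gain to expose it.

This behavior is known for spo11 hypomorphs under long, cold arrest in one background. Its extension to Rec114 is plausible but should be tested, which the following repeat will do.

First, and most importantly, he should remake the variants as isogenic homozygous diploids with functional NDT80 and no other prophase block. He should sporulate them all at 20°C, since a temperature shift can itself alter a weak allele.

Next, he should sample each strain over time and collect it when Red1-positive nuclei and synaptonemal complex are most abundant. A pilot extending several hours either side of 24 to 30 hours is a sensible start.

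After staining for Red1 and Zip1 together, he should score only Red1-positive nuclei, which are the ones in prophase. He needs 100 or more per sample, however many spreads that takes. Nuclei with at most one Zip1 line are negative, because polycomplexes can be elongated. Those with two or more are partial, and those filled with lines are full. The figures to present are (partial + full) / Red1-positive nuclei and full / (partial + full).

Lastly, he should confirm the order at flanking times and compare it with crossing over in unblocked cells at 20°C, measured on DNA or in spo13 dyads. Selecting four-spore-viable tetrads can overstate crossovers about twofold in severe mutants.

A variant that synapses well only in his original samples is defective but can be rescued by time.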